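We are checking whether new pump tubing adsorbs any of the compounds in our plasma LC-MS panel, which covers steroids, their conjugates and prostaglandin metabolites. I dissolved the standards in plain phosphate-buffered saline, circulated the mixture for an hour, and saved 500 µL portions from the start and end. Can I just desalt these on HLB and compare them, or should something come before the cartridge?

A hasty answer would see the analyte list and wrongly prescribe a full plasma workup, adding dilution and handling for no benefit. Plasma proteins bind these compounds and can pull them down during precipitation, which is why treating plasma with proteinase K first can help. You made your mixture in plain saline buffer. It contains no protein to trap anything or foul the column, so go directly to the cartridge.

First, add the same amount of internal standard to each saved portion, in its storage tube, and mix well. Prepare calibrators and a blank in the same buffer.

Next, wet cartridges containing roughly 20 mg of HLB with 1 mL of methanol, then 1 mL of water. Apply the samples at a slow drip. Rinse away the salts with 1 mL of water and follow with 1 mL of 5% acetonitrile. The rinsing matters here because phosphate is nonvolatile and contaminates the ion source.

Collect the compounds in 1 mL of acetonitrile, evaporate gently, and redissolve every extract in an equal volume of your usual injection solvent. Measure them against the calibrators.

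Confirm the extraction by comparing buffer spiked ahead of the cartridge with blank eluate spiked afterwards. The first raw peak area divided by the second gives the fraction recovered. Do this at low, middle and high concentrations, without normalizing to internal standards, which would mask losses.

Finally, calculate the percentage lost during circulation for each compound as 100 × (1 − final concentration/starting concentration). To attribute that loss to the tubing, hold some of the mixture in an identical reservoir for an hour at the same temperature without pumping. Any decline there reflects degradation or adsorption to the vessel, and additional loss in the circulated mixture points to the tubing.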